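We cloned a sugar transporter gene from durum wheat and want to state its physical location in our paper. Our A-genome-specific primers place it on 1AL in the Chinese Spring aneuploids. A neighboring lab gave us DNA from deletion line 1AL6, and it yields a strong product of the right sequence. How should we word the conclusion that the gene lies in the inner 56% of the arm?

Write "1AL, bin unresolved" for now. Line 1AL6 retains some distal sequences despite its nominal breakpoint, and PCR detects them wherever they survive, so your gene could still be distal.

Test 1AL1 (0.17) and 1AL3 (0.61) alongside several known distal markers, and confirm that losses are nested, meaning that everything missing from 1AL3 is also missing from 1AL1. A product in both puts the gene between the centromere and 0.17. A product in 1AL3 alone means 0.17–0.61. Absence from both means 0.61–1.00, whatever 1AL6 shows.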